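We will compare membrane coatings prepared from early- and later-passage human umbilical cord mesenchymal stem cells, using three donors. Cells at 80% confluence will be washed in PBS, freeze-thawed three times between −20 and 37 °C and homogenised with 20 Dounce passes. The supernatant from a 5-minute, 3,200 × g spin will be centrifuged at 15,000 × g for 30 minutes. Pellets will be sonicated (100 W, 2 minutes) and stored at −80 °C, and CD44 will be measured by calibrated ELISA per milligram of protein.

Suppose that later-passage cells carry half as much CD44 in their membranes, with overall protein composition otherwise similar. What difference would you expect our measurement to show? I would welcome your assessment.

I would expect the later-passage preparations to show about half as much CD44 per milligram of protein, giving a later-to-early ratio near 0.5 for each donor, with some scatter from preparation and assay.

The measurement divides CD44 by the total protein recovered. If membrane CD44 halves while the remaining composition stays similar, and both samples are processed alike, the numerator halves and the denominator barely moves. CD44 is too small a share of the protein for its own loss to affect the total appreciably.

One thing that could disturb the denominator is nuclear material, which would add protein with very little CD44. However, nuclei sediment within minutes at roughly 600–1,000 × g, so five minutes at 3,200 × g should remove them along with unbroken cells. Freeze-thawing may rupture some and let a few fragments through, but sonication, which would disperse chromatin thoroughly, comes only after the nuclear pellet has been discarded.

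Even that residue would have to differ greatly between passages to matter. If nuclear protein made up 10% of both preparations, both readings would fall by 10% and their ratio would be unchanged. To erase a twofold difference, contamination would have to double the total protein in the early-passage samples alone. Nothing in an identical procedure applied to cells of similar composition suggests that. The same reasoning covers the mitochondria and other organelles in a 15,000 × g pellet, which lower the absolute CD44 per milligram in both groups alike.

The design is suitable for this comparison. Pair early and later passages within each donor and report the three ratios, which should show a roughly 50% reduction in the CD44 content of the coating material.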